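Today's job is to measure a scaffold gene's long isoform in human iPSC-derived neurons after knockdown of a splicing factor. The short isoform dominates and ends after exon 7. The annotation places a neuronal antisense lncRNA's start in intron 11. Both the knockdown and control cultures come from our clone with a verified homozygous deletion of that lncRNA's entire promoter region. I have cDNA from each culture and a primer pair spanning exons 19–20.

The start site in intron 11 gives me a moment's pause. An active antisense promoter within a gene can also send out a sense RNA, whose own first exon splices onto the host's later exons. That happens at Trdn in mouse heart, and it would force me to put the forward primer upstream of the promoter.

But these cells lack the whole promoter region on both alleles, in both arms of the experiment. It cannot fire in either direction. Exons 19–20 are therefore a reasonable readout of the long isoform, and I'll use the pair I have.

I'll run a dilution series to get E, the amplification factor per cycle, and confirm a single product with clean no-RT wells. Each culture gets Q = E^(mean control Cq − culture Cq), normalized to reference genes that the knockdown leaves unchanged. I'll also verify the knockdown and measure the short isoform through its own terminal exon, so I can tell a splicing shift from a change in overall expression.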